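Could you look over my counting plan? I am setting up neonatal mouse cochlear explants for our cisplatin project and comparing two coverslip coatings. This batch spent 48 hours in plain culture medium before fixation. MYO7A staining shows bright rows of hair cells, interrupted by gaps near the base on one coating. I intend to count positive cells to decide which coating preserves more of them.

Your MYO7A counts will do the job. They become misleading after heavy cisplatin exposure, around 500 μM for a day, when intact hair cells can temporarily lose their staining, probably through reduced protein synthesis. This batch has seen only plain medium, so that concern does not apply and you can read the gaps as missing cells.

Code the slides to hide the coating, choose equivalent basal segments away from cut edges, and count positive inner and outer hair cells per 100 μm. Average within each explant, then compare the coatings.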